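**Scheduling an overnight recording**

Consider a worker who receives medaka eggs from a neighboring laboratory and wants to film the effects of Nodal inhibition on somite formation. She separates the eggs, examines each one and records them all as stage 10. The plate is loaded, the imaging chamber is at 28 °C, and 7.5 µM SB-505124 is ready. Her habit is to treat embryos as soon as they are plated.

Immediate treatment is appropriate here. A delay is needed when medaka are still cleaving, since exposure before the blastula stage can make them disintegrate. Stage 10 embryos are already blastulae, and holding them until gastrulation would only allow Nodal to act. She should apply the prepared solution now, leave it on, and give control siblings matching solvent. Frames taken every 5 minutes until about 45 hours after fertilization should reveal whole embryos with somite loss, marked central nervous system defects and, in many cases, a single eye.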